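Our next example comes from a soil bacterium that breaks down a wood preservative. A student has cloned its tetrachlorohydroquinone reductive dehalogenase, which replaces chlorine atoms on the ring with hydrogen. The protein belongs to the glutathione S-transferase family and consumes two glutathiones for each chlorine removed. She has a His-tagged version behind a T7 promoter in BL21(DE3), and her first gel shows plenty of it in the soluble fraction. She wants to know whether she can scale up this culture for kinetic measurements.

Activity per milligram reflects an enzyme's true ability only when most of the molecules in that milligram are complete. For many reductive dehalogenases, being complete means holding one cobalamin and two [4Fe-4S] clusters, and E. coli can make the polypeptide without installing them. For those enzymes, a handsome band from BL21(DE3) may come with very little activity. Among ordinary strains, you would begin with trc expression in DH5α, and you would add a high-copy B12 uptake plasmid, which can help even when its T7 promoters have no T7 polymerase to read them.

Now look at which family her protein belongs to. It is a glutathione transferase. Its reducing power comes from glutathione, which she will pipette into the assay, and it contains neither cobalamin nor an iron-sulfur cluster. The cell has only to make it and fold it. Her usual system is therefore the right one, and she should proceed as follows.

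First, she grows the BL21(DE3) culture in rich medium with its antibiotic to an OD600 of about 0.6. Second, she induces with IPTG under the conditions that already gave soluble protein. She needs no vitamin supplement, extra iron or nitrogen purge.

Third, she lyses the cells in the cold, clears the lysate and purifies the protein on nickel resin. She stores it with a little dithiothreitol, because its active-site cysteine can oxidize.

Fourth, she checks purity and measures protein concentration. Fifth, she mixes the enzyme with excess glutathione and a range of fresh substrate concentrations, including ascorbate to keep the hydroquinone reduced. She quenches samples at short intervals and measures the products by HPLC, alongside a blank without enzyme.

Finally, she divides each blank-corrected initial rate by the enzyme concentration and plots it against substrate concentration. There is no cobalt occupancy to correct for, and she can inoculate the large flask tonight.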